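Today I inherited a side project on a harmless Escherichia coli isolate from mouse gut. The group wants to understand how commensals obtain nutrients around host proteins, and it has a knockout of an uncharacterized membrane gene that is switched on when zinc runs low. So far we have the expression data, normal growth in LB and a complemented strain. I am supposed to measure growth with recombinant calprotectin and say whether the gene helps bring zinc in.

For the knockout to stand out, the parent has to gain something from taking up zinc. If I simply strip the medium, calprotectin will tie up manganese as well, and any resulting starvation will hit both strains. That could erase the gap. The key decision, then, is to put 25 µM final manganese throughout my main dose series and withhold zinc.

My base will be Chelex-treated RPMI containing 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, plus the MnCl₂. Is that enough manganese for 0–400 µg/mL protein? Each heterodimer holds one ion, and 400 divided by 24 is about 17 µM, so I have roughly 8 µM spare.

Each well gets four parts medium to one part protein in its buffer of 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. That brings calcium near 0.7 mM for tight binding. Overnight cultures go 1:20 into unsupplemented Chelex-treated RPMI for an hour, then 1:50 into the plate.

I also need three comparison series: neither metal, 25 µM zinc only, and both. Recovery with zinc will convince me only alongside a defect with manganese alone, since extra zinc also fills calprotectin's manganese site.

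I will read the raw traces first, then scale each 10–12 hour value to its own strain and medium without protein. If a fit fails to converge, I will report no IC50. A minimal zinc supplement is justified only if a strain will not grow in the protein-free manganese wells. Confirmation will use LB with around 10–25 µM TPEN, zinc add-back and the complemented strain.

I cannot assume this transfers to our isolate, because support is thin and other groups' findings vary. A small trial of manganese tolerance, protein doses and reading time comes first.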